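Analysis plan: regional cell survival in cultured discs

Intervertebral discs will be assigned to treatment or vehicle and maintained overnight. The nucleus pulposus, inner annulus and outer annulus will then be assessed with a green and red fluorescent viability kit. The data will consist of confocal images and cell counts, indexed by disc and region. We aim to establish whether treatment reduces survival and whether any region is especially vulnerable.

A living cell enters these counts only if it turns green. In dense outer annulus, Calcein AM can miss most living cells, probably through poor penetration, while ethidium homodimer-1 (EthD-1) still labels the dead. Even finely cut healthy tissue can therefore score around 3% instead of around 90%. The nucleus suffers less, so the error resembles regional death. We will proceed as follows.

1. More than a day ahead, prepare a dead control with two cycles of liquid nitrogen freezing and 37°C thawing, followed by 24 hours in PBS at 56°C.
2. On the day, dissect a fresh disc to supply live controls for all three regions. These are essential because a dead control looks correct even when calcein fails.
3. Remove bone, separate the regions and cut 3–5 mm pieces.
4. Digest samples and controls for 1 hour at 37°C in serum-free, high-glucose DMEM with 1 mg/mL Collagenase P. This step matters most, and longer staining is not an established substitute.
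5. Move each piece into 1 mL of serum-free DMEM with 6.3 µM Calcein AM and 0.8 µM EthD-1 for 1 hour at 37°C, protected from light.
6. Wash twice, coverslip in PBS and image at once. Lock confocal settings using both controls to avoid underexposing red.
7. Count three or more fields per piece, away from cutting damage, and calculate 100 × green/(green + red).
8. Compare red counts in killed tissue with and without enzyme, since removal of dead cells would raise apparent viability.

Groups will be compared within each region only if its live control exceeds roughly 85% and its dead control is near zero. A low fresh reading will trigger troubleshooting of dye access. Support comes from one laboratory's short-term bovine work, so other species or longer cultures will require revalidation with both controls.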